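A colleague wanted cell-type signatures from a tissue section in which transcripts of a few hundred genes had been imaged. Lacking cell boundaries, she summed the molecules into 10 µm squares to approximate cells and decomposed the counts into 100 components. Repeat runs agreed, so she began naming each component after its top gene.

Those names are premature, because sparse, cell-sized squares can produce stable components describing just one gene. Independent component analysis can unmix larger squares, recovering even scattered cell types as multigene signatures at about 40 µm. She should run it at 10, 20, 30, 40, 60 and 90 µm and count each component's genes with loadings at least three standard deviations from its mean. She should then choose a width safely above the point where components with only one to three such genes multiply, while still resolving the structures she needs.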